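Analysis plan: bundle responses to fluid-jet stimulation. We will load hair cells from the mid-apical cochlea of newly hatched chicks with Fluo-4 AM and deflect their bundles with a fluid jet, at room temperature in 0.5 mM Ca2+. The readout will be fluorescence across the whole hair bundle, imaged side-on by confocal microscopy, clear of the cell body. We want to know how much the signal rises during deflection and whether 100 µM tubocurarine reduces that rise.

These data arise when Fluo-4 AM enters a cell, is cleaved by esterases and brightens on binding Ca2+. Deflection opens transduction channels, Ca2+ enters the stereocilia, and each frame records the resulting fluorescence.

The choice of region needs special care when the cell body is measured. The punctate zone beneath the cuticular plate appears to stay bright after tip links are broken, although that impression rests on individual cells. Dye trapped in organelles is the likely cause. A somatic study would therefore start with the lower half of the soma and compare regions against a sham.

Our outline contains only the bundle, so that zone contributes nothing. Bundle fluorescence does fall when transduction is lost, and the ordinary analysis applies.

1. Load with 10 µM Fluo-4 AM for 15 minutes at room temperature, then wash for at least 15 minutes. Finish loading before adding any drug, so that treatment cannot alter uptake.
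2. Set the gain so that the bundle stays below saturation at the peak of its response, and keep it fixed. A saturated soma is acceptable because it is not being measured.
3. Outline each whole bundle, following its movement during deflection, and subtract background from a nearby cell-free area.
4. Average the prestimulus frames to obtain F0. Calculate ΔF/F0 = (F − F0)/F0, where F is the mean during stimulation.
5. Repeat the same stimulus after tubocurarine, and after a sham solution change in separate preparations. Report F0 and the raw increase too, since the blocker lowers resting fluorescence.
6. Average the before-and-after changes within each cochlea, and compare drug with sham using cochleae as replicates.

We will use the whole-bundle measurement as planned, and conclude that tubocurarine reduces the response if the evoked increase falls more than it does with the sham.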